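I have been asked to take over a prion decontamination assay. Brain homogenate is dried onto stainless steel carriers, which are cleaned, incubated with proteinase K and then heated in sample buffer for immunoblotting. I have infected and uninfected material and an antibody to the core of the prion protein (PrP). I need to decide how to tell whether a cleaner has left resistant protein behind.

My first instinct is to look for bands 6–8 kDa below undigested PrP and dismiss anything unshifted as failed digestion. That could pass a dirty carrier. On steel, resistant PrP can survive as fainter bands at the original height, perhaps because adsorption hides the cleavage sites.

I therefore need another way to know that the enzyme worked. I will coat, dry and wash uninfected carriers exactly like infected ones, then run both, plus both free homogenates, with and without enzyme. I will start at 25 µg/mL for 30 minutes at 37°C with shaking, and load equal carrier equivalents.

Both carrier types must show convincing signal undigested. Digestion must erase both uninfected samples and shift the infected homogenate. If uninfected carriers keep signal, I will titrate until they clear. Whatever PrP then persists on infected carriers counts as resistant, wherever it runs.

The unshifted pattern rests on one strain and one digestion condition, so I will check it on water-treated carriers. Even a blank lane leaves infectivity unsettled without a bioassay.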